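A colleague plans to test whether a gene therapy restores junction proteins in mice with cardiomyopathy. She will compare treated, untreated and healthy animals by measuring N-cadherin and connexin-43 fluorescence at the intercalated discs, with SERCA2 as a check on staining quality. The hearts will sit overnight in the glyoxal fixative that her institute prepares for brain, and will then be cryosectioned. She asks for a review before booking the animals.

The groups are sensible, but she should read the fixative's label. Brain formulas often combine 3% glyoxal with 0.8% acetic acid. A night in that mixture leaves mouse heart with severalfold poorer N-cadherin signal-to-noise than glyoxal alone, for one antibody at least. That is roughly what overnight paraformaldehyde would give her. Connexin-43 deteriorates too, by a less certain amount.

Treating all groups alike does not solve this. Her diseased hearts may have weak disc staining to begin with, and a partial rescue could be hard to distinguish from background. Her quality check could also falsely reassure her, since SERCA2 gives up only about a fifth of its signal-to-noise to the acid.

The repair is cheap. She should dilute 7.5 mL of 40% glyoxal with 92.5 mL of PBS, omit acid and ethanol, perfuse each heart, and fix overnight at 4 °C. Staining quality should be judged on the junction proteins themselves in the healthy controls. I recommend going ahead with this fixative substituted in all three groups.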